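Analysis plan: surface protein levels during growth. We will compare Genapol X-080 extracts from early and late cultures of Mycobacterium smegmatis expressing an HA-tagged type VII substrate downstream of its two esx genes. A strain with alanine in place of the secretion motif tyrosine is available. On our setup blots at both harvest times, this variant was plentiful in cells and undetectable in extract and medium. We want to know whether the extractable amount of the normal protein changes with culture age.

The motif mutant will serve as the export-negative control. Such mutants can mislead when they stop release into the medium yet remain detergent-extractable, so deleting the upstream esx pair would be the first choice for an untested construct. Our variant, however, is already known to be made and to be absent from the extract under both conditions. No new strain is needed. At each harvest we will blot cells, medium, extract and extracted pellet from both strains, check a lysis marker and an endogenous surface protein, and compare wild-type extracts from equal amounts of cells.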